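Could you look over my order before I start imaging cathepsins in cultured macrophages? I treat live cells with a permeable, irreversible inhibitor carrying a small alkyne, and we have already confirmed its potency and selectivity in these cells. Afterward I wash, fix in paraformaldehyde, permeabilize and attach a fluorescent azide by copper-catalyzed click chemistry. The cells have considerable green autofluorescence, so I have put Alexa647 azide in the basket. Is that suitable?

Yes, order the Alexa647 azide. Your inhibitor is covalently attached to its target before the dye arrives, so the dye cannot influence the binding step.

The time to worry is when a small inhibitor must find and hold its target while already carrying a fluorophore. The dye is then a large part of the ligand, even if its linker faces solvent. Alexa647 can make such a probe far weaker than a rhodamine would, and staining may fail in fixed samples. In your experiment, recognition depends on the alkyne compound that you have already validated, and it happens while the enzyme is unfixed. The covalent bond then holds through washing. Low background is therefore a sound basis for choosing the color.

1. Treat the live macrophages at your established concentration and incubation time. Prepare vehicle-only wells, and wells pretreated with an excess of the inhibitor lacking the alkyne.
2. Wash away unreacted compound, then fix and permeabilize as usual.
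3. Run the click reaction according to the supplier's instructions, using freshly prepared reducing agent. Keep sodium azide out of the reaction buffer.
4. Wash thoroughly to remove free dye, then counterstain and mount.
5. Image every condition with the same far-red settings. Include cells that received no dye to establish autofluorescence.
6. Examine the controls before interpreting the pattern. Vehicle-treated cells taken through the click reaction reveal nonspecific dye retention, and pretreated cells should lose the signal that depends on the active site.

If the vehicle wells are bright, lower the fluorescent azide concentration and extend the washes. If everything is dark, check the click reagents on a known alkyne-labeled sample. Once the controls behave, you can read the signal as the location of enzyme that reacted during the live incubation. You do not need to compare the affinities of different dye conjugates.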